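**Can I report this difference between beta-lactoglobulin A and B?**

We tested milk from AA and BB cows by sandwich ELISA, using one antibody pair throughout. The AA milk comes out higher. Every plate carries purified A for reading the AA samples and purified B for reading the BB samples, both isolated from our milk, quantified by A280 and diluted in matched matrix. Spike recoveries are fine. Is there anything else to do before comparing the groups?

**Best answer:** Go ahead. The worry with such comparisons arises when one variant is read against another's standard. A sandwich assay can respond quite differently to the two despite similar binding by each antibody, creating a false concentration gap.

You read A against A and B against B, with independently measured standards, so any difference in response is already accounted for. Apply your dilution factors and compare the groups as usual, treating each cow as one replicate. Report the difference with its confidence interval and describe both standards. No further correction is needed.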